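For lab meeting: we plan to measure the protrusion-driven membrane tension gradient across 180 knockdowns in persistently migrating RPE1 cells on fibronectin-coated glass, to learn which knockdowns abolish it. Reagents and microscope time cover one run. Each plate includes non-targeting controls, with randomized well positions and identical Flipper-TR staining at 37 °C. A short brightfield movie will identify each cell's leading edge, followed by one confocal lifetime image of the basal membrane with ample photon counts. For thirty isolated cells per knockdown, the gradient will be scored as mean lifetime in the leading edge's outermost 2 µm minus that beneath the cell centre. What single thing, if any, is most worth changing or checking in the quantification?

Randomized wells, matched staining and plate controls deal with most technical variation, and ample photons should make the lifetime fits precise. Flipper-TR also responds to lipid composition, but a uniform lifetime shift caused by a knockdown largely cancels in a within-cell subtraction. What matters more is whether your two regions would have the same lifetime if protrusion contributed nothing.

There is good reason to doubt that. The probe reports lipid packing, and the membrane beneath the cell centre differs from the periphery in substrate contact, cortical attachment and trafficking. The optics differ too. A lamellipodium is roughly 200 nm thick, well below the depth of a confocal section, so your edge measurement includes both upper and lower membranes. The central measurement contains basal membrane plus any labelled vesicles just above it, which can have shorter lifetimes.

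A spread cell could therefore show a high-lifetime rim around its whole perimeter, including where it is not protruding. Your controls would give a convincing positive score, yet a knockdown that abolished the protrusion-driven component could retain much of that score and be missed. Another that merely altered spreading or adhesion could become a hit. Thirty cells per knockdown would only measure that bias more precisely.

I cannot tell how large the rim contribution will be in your cells, but your planned data can show it. The movies identify protruding and quiescent edges, and the lifetime images contain both. Quiescent side edges are an imperfect geometric match to the front, but much closer than the centre, and they avoid the retraction occurring at the rear.

The main risk is mistaking a general edge-to-centre difference for a protrusion-driven gradient, so I would change the reference region. Score the leading 2 µm against an equally wide band of non-protruding edge in the same cell, and confirm in the non-targeting controls that a difference remains before ranking knockdowns by its loss.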